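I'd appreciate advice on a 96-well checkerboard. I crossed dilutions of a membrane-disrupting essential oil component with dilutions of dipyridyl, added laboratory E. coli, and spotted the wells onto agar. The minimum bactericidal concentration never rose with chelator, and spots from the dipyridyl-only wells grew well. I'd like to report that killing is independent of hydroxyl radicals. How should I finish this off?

Reporting independence now would treat adding a chelator as proof that radicals were removed. Combined with a membrane-active compound, dipyridyl can instead increase radical signal, DNA breaks and death, even though it kills nothing alone. Your chelator-only wells cannot detect that. Some oil components do show protection, and the reversal's frequency is unknown, so test yours.

Choose one bactericidal concentration. Run it and solvent with 0, 250 and 500 µM dipyridyl in at least three independent cultures. Most importantly, measure the radical probe hydroxyphenyl fluorescein by flow cytometry in every condition, with no-dye controls. Count colonies too, calculating log10(count without compound / count with compound) at each chelator dose.

If fluorescence reaches baseline while killing persists, radicals are probably unnecessary. If both drop, radicals may contribute. If fluorescence holds or climbs, your checkerboard cannot answer the question.

Finally, compare both readouts in air and anaerobically without chelator. Use anaerobic starters and oxygen-purged medium, and confirm that an obligate aerobe cannot grow. Undiminished killing would show that reactive oxygen is not required.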